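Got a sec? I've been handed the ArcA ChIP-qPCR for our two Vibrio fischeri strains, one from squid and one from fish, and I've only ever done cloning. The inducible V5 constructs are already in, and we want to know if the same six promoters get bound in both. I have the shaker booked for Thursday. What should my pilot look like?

I'd use Thursday to find a low and a high inducer dose, and test the pulldown. Grow 50 mL of each strain with zero, low and about fourfold higher inducer, plus each untagged parent, making eight flasks. Keep medium, temperature and shaking identical, since ArcA responds to aeration.

Induce for about an hour, harvesting near OD600 0.5. Freeze two 1 mL pellets, one for a V5 Western. Fix the rest in 1% formaldehyde for 20 minutes in the hood, add glycine to 250 mM, wash twice in cold buffered saline and freeze at −80°C.

Take all eight forward. Sonicate to 200 to 500 bp, checking a de-crosslinked aliquot on a gel. Save 5% as input and incubate the rest overnight at 4°C with about 25 µL of anti-V5 magnetic beads. Wash, elute, reverse crosslinks overnight at 65°C and column purify.

Run qPCR on your likeliest target and an unbound region. Fivefold enrichment, absent in the parents, justifies testing all six at both doses in biological triplicate. If it's weak despite good expression, reduce aeration to activate ArcA.

Even with equal protein, unequal phosphorylation can hide binding in either strain. This varies between regulators, so if the strains disagree, check the spare pellets, cold and unboiled, on a Phos-tag Western, which separates out phosphorylated ArcA.

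Order primers today for 80 to 150 bp products, using sites identical in both genomes so mismatches can't masquerade as binding differences.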